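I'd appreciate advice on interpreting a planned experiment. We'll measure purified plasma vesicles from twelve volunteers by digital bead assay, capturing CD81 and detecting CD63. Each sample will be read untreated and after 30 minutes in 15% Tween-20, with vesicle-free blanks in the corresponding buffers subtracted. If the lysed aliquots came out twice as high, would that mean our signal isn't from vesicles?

Most people would first blame detergent for raising the beads' background, but your matched blanks account for that. I would look at the expectation that dismantling something removes what antibodies bind. They recognise very small features, which often come through such treatment. Bacteria killed with formalin, for example, can still bind capsule antibodies strongly, and a loose capsule may even stain better, probably because it is fixed in place.

For you, the surviving feature would be CD81 and CD63 on the same sliver of membrane. Real vesicles could thus give a high lysed reading, and you would reject them wrongly.

A doubling would fit the little that is known: Tween-20 at up to 15% can boost this signal two- to threefold, probably because each vesicle supplies several slivers. Test your question with sonication alone. Keep a matched aliquot cool and treat it for about 20 minutes, checking shorter times and 30 minutes on the first run. At equal input, its signal should settle near the blank.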